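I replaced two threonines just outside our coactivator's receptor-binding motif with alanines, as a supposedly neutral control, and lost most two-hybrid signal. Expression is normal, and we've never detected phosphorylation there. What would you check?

My best bet is that those threonines are part of the binding site. Residues flanking a coactivator's core motif often contribute to affinity and receptor selectivity, so you don't need phosphorylation to explain the loss. I'd consider these causes in order:

1. One or both may contact the receptor directly, through the hydroxyl or methyl group. Make the two single alanine mutants, then try serine and valine at whichever position matters. Rescue by serine points to the hydroxyl, whereas rescue by valine points to shape and hydrophobic packing.
2. They may set the local structure. Threonine is a good helix N-cap, so this is especially plausible if one sits just before the motif helix. Rescue by serine or aspartate, but not valine, would fit. Look at a structure of a related complex or an AlphaFold model for both capping and contacts, treating the model's flanking regions cautiously.
3. The construct or assay may be exaggerating the effect, since two-hybrid output isn't proportional to affinity and normal expression doesn't guarantee nuclear entry. Sequence the whole plasmid, swap the bait and prey fusions, and test a partner that binds elsewhere on the coactivator. If the receptor needs ligand, run a dose response, because a modest affinity loss can look dramatic at a subsaturating dose.

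The most decisive experiment is to compare unmodified wild-type and mutant synthetic peptides, about 20 to 25 residues long with the threonines well inside the ends, for binding to purified receptor. Competition fluorescence polarisation works well and keeps the dye out of the comparison. Weaker mutant binding shows that the side chains themselves matter. If they bind equally, test a longer fragment by pull-down or co-immunoprecipitation, and only then revisit modifications, including O-GlcNAc if your assay is mammalian.

For a replacement neutral control, choose poorly conserved, exposed residues well away from the motif, and make two independent versions. Keep this mutant, as it may have mapped an extended interface.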